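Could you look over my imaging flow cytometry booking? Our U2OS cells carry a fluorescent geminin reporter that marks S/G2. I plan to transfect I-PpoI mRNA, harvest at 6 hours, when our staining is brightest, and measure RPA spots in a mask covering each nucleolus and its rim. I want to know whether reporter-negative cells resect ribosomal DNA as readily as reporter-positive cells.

Make the main comparison at 1–2 hours, within harvests at 0, 1, 2, 4 and 6 hours. Early resection is mostly restricted to S/G2, but G1 starts at around 4 hours, perhaps because repeated cutting keeps breaks open. Your planned harvest could hide that difference however many cells you acquire.

Verify similar early γH2AX in both gates, then plot the RPA-positive fraction of damaged cells in each, since timing varies between lines. If the curves separate and then meet, report stage-dependent prompt resection and describe the delayed G1 response separately.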